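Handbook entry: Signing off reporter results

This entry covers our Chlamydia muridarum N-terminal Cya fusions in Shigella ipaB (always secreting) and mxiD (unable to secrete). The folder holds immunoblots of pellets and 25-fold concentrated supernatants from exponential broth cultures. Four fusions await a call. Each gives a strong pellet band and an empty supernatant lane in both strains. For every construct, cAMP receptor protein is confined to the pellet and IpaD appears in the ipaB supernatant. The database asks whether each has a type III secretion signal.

1. Note where the negative result came from. An expressed fusion that merely lacks a colony halo needs retesting in liquid, because plates miss real signals. These four were measured in concentrated broth supernatants to begin with, so that concern does not apply and no further secretion test is due.
2. Log the controls with each construct. The pellet band demonstrates expression, retained cAMP receptor protein excludes lysis, and released IpaD shows that the transformant can secrete. Together they make an empty lane meaningful.
3. Enter "no signal" for all four. A supernatant band would have to be weighed against the amount of fusion made, but here there is no band to weigh.
4. Give "liquid culture" as the supporting assay, so that later readers do not repeat the work.
5. Review the annotated start codon against orthologs, as for any final negative, because the wrong segment may have been cloned. Word the entry as a result for the segment tested, since a fusion can display a real signal badly.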